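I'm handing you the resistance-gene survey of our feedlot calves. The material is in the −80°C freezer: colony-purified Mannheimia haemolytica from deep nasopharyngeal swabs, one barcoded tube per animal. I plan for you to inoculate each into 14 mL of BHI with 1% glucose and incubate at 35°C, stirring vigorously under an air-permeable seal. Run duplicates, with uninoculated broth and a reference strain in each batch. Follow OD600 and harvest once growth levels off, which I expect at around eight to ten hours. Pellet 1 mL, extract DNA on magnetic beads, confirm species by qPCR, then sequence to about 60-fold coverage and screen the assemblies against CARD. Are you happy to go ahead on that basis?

The culture only has to supply enough representative genomic DNA, so I am judging each step against that. With 1% glucose, Mannheimia haemolytica can acidify the broth and lose viability after growth stops. That would matter for a live inoculum or a prolonged incubation, but I will be following OD600 and harvesting as it levels off, when the DNA should still be intact. Vigorous stirring under a permeable seal at 35°C suits this organism, and 1 mL should contain roughly a billion cells, ample for bead extraction.

I also wonder about losing resistance genes during growth without antibiotics. Many in this species sit on chromosomally integrated conjugative elements, and others are on small plasmids. Substantial loss of either during one short culture is unlikely. Adding antibiotics would suppress susceptible isolates and bias the survey, so I would leave the broth alone.

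A contaminant could thrive in rich medium, and a positive species qPCR would not exclude it. However, the stocks are colony-purified, the blanks test the broth and handling, and significant mixtures should be evident in the assemblies. Roughly 60-fold coverage is adequate for finding acquired resistance genes, even if repeats prevent complete assembly of the elements carrying them.

Finally, one isolate per calf can miss other strains in that animal, and CARD will miss mechanisms that have not been catalogued. Those points define the scope of the result, which is the known resistance genes in these isolates. They do not undermine the survey you have described.

Yes, I am happy to go ahead as planned. I am fairly confident that none of these risks is large enough to justify changing the protocol.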